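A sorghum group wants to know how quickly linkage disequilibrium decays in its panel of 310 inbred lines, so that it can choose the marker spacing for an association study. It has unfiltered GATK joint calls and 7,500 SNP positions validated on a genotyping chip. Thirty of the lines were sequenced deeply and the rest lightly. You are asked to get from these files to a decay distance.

**1. Begin by removing chip markers whose records in these calls show QD < 2, FS > 60, MQ < 40 or SOR > 3. Why does this matter most?**

The markers will guide variant quality score recalibration (VQSR), and chip validation does not guarantee good read evidence. Poorly called markers train the model to tolerate artifacts and drag down the cutoff needed to retain 99.9% of truth sites.

**2. How do you then reach the decay distance, and what would skipping that removal do?**

Supply the remaining markers as training and truth with a prior of 13, recalibrate the unfiltered calls, and apply the 99.9% tranche. Plot r² against distance for passing SNPs. Skipping the removal admits false SNPs that correlate weakly with their neighbors, so decay looks too fast and the group buys more markers than it needs.

**3. How can you check the estimate?**

Support for this procedure is limited, so compare curves against a benchmark from the deep lines: hard-filtered, fully called SNPs with a minor allele count of at least two and at most 20% heterozygosity. Faster decay in the same lines suggests trying a stricter tranche.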